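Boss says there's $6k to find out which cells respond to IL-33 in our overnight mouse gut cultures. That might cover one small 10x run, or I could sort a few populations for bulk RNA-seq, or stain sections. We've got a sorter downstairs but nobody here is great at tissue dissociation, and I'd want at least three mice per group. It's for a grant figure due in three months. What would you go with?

I'd stain sections. Both sorting and 10x depend on good dissociation, and overnight gut cultures are fragile enough that you could lose your responders.

- Split tissue from four mice between vehicle and IL-33, matching pieces for Peyer's patches, which can affect the response.
- Small intestinal explants can shed villi overnight, possibly taking responders along. Spin the medium and rinses (about 500 × g, five minutes, 4°C) and process the pellet separately for qPCR and staining.
- Spend two weeks finding induced transcripts by qPCR, trying Il13, Il5 and Areg at four hours and overnight, and check morphology by H&E.
- Run RNAscope for the best transcript with Il1rl1 and lineage markers, ideally through a core. The receptor alone only shows who could respond.

Fix extra pieces 30 minutes after dosing, since nuclear p65 staining would support a direct response. If your cultures are organoids, dissociation is much easier and sorted bulk RNA-seq becomes attractive. Save 10x for the grant's aims.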